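A platelet researcher would naturally assume that whatever clot growth GsMTx-4 prevents depends on force-sensitive channels. Yet this peptide also inhibits an ATP receptor that supports clotting. The fair comparison disables that receptor in both groups before adding the peptide.

A botanist might equally expect streptomycin, which stops chloroplast protein synthesis, to spare a pigment-converting enzyme made elsewhere. Nevertheless, conversion slows, possibly in response to blocked repair. Both reagents reach beyond their advertised targets, so the neighbouring process needs its own test.

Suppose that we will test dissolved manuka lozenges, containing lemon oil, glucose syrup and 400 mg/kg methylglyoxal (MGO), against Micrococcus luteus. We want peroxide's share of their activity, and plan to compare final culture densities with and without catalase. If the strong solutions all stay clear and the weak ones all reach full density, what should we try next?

Timing the growth is a sensible next move, since dilute manuka chiefly prolongs lag. But the sharper measurement would still rest on one reagent's selectivity. Catalase stands where the peptide and antibiotic stood, and MGO inhibition is the neighbouring process. In honey assays, catalase can partly relieve that inhibition, so the lozenges' peroxide share may be inflated too. Unlike the platelet receptor, this neighbour is readily tested alone.

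Prepare a honey-free lozenge mixture with matched sugars, oil and MGO. Dilute it alongside the product, adding intermediate doses, with and without catalase. Record 24-hour curves, and measure delays against the corresponding broth controls. If catalase removes three hours from the product's delay and three from the mixture's, no peroxide contribution has been shown. If it removes essentially none from the mixture's, ordinary subtraction will serve.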